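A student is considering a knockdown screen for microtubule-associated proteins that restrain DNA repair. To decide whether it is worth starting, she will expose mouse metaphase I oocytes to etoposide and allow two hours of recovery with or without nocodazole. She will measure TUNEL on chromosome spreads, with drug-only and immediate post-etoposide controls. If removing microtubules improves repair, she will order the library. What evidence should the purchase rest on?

In these oocytes, TUNEL falls further during recovery in nocodazole even though substantial DNA damage remains.

**1. Would dimmer spreads justify the screen if both controls behaved?**

No. Undamaged chromosomes stay normal in nocodazole, and etoposide still raises TUNEL immediately in the drug. Both controls therefore pass before the misleading drop develops. She should report that drop as probable under-detection. Nocodazole also impairs recruitment of the repair factor phosphorylated MDC1, which argues against her premise.

**2. What should she measure?**

She should run alkaline comet assays on undamaged, freshly damaged and recovered oocytes, each with and without nocodazole. For each condition in each replicate, the fraction of damage remaining is (recovered − undamaged)/(freshly damaged − undamaged). If the screen is to target double-strand break repair, she also needs a neutral comet, since the alkaline version detects single-strand and alkali-labile lesions too.

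**3. When should she order the library?**

She should order it only if the comets show a smaller fraction remaining in nocodazole. If that fraction is equal or larger, she should shelve the screen, however dim the spreads are.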